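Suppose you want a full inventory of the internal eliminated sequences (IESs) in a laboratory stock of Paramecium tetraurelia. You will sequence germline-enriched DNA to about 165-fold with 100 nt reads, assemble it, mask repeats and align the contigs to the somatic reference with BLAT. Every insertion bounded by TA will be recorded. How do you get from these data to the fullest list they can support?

Start from the molecule. Excision removes an IES and leaves one TA in the somatic chromosome. To appear on your list, that IES has to be assembled, escape masking, align as an insertion and show TA at both boundaries. Roughly 5% fail somewhere along this chain. They include nested forms, forms with alternative boundaries, and tandem pairs separated by one or a few retained nucleotides.

A raw read faces fewer hurdles. When it crosses from retained DNA into an IES, it stops matching the somatic reference, so alignment ends pile up at the site. The procedure follows from this difference.

1. Map the germline-enriched reads to the somatic reference and count alignment ends at each position.
2. Keep positions with more than 15 ends, about a tenth of your mean depth. Require coverage below 300-fold and a distance of more than 500 bp from scaffold ends.
3. Only then look for TA. Finding it at about 99% of sites, without having demanded it, checks the selection.
4. Subtract the sites that have assembly calls.
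5. Follow a few dozen of the remainder through assembly, masking, alignment and filtering. A pair may align as one insertion that fails the TA test, or drop out earlier through masking or through broken or IES-free contigs.
6. Send known or simulated pairs along the same route, with matched single IESs as controls.
7. If pairs merge and are rejected, first try dividing each rejected insertion into two deletions around a retained spacer. Both must be TA-bounded, and removing them must restore the somatic sequence exactly. Use 26 bp, the shortest ordinary IES length, as a working minimum for each.
8. Accept that rule once it recovers the test pairs, leaves the singles whole, and has a sample of real splits confirmed by spanning reads or sequenced PCR products from independent DNA.
9. For sites absent from the contigs, try local reassembly.

Make the assembly calls your core inventory, list read-only sites as candidates, and add splitting only if the trace calls for it.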